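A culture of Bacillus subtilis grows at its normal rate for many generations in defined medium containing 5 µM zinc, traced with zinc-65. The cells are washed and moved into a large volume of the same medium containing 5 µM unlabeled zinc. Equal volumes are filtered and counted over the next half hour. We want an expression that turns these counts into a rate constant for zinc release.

Begin by comparing the chase with what the cells tolerate, because that decides whether their zinc pool stays steady. A chase near the half-inhibitory concentration for growth can overload cells, inhibiting them or diluting internal tracer and slowing label loss. Here the chase equals the concentration at which they were already growing normally. Only the isotope changes, so the usual derivation holds.

Let Q be the exchangeable zinc in the sampled cells, J their total export flux, and C their label. If the pool is well mixed, its labeled fraction is C/Q, and tracer leaves at J × C/Q. Washing and the large volume make returning tracer negligible, giving dC/dt = −(J/Q) × C.

During steady growth, J and Q rise together, so their ratio is a constant, k. Integration gives C(t) = C0 × exp(−kt).

Fit that curve to the background-corrected counts. The initial tracer efflux is k × C0, and the half-time is ln(2)/k. Check that the fitted C0 agrees with the measured starting load, then report k. The chase can stay at 5 µM.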